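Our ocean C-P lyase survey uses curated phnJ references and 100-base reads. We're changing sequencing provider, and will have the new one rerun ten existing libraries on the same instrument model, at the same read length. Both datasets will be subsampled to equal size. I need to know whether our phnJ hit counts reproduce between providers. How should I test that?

Unequal yield would be the usual concern, but subsampling removes it. Relying on one marker in a mixed community also catches the eye, because unintended sources can be counted with the target. Short-read phnJ counts can run roughly tenfold above an obligate partner's and trend oppositely, probably through false matches. That is why prevalence claims need several subunits agreeing in abundance, taxonomy and trend.

To mislead, though, the hits must be interpreted as carriers. You're asking whether identical libraries give the same hits twice, and true and false matches alike should recur.

So count phnJ alone, with references and cutoff unchanged. Plot the paired counts, and check that they scatter around equality within counting error, without a consistent offset.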